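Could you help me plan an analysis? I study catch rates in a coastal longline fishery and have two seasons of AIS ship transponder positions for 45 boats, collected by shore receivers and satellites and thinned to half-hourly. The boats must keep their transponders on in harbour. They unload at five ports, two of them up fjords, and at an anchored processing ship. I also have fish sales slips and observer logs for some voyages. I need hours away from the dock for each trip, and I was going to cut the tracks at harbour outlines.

Harbour outlines only work if a position falls inside them. Transponders go unheard or get switched off despite the rules, and one missed call joins two trips, which can more than double the apparent duration. Flagging those trips leaves them unmeasured, while cutting halfway through a silence can count dock time as sea time. Plan to reconstruct the calls.

1. Remove positions implying speeds these boats cannot reach. Tabulate gaps by length and location. If those near ports are negligible, your outlines will do for splitting.

2. Give each port and the processing ship its own zone. Start with 10 nautical miles where boats approach only to call, and shrink it where they fish or pass. Mark crossings as provisional boundaries.

3. Spend most of your effort on the gaps. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after the gap and v is transit speed. Split when a boat vanishes inbound, returns outbound and has time left for a stop. At exposed ports, also use speed to tell stopping from passing. Tune thresholds for each port against known trips.

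4. Match sales slips by boat, date and fishing area. If the named port would require an impossible speed, use the port nearest the last position.

5. Extend trips to the dock. For small zones, add distance divided by speed. For large ones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. A 10-mile zone otherwise costs roughly an hour and a half at each end.

6. Drop trips of about four records or fewer, which are usually repeated boundary crossings.

7. Compare with observer logs, allowing about an hour of error. Plot disagreements, since observers make mistakes too, and inspect long trips, especially those with gaps over four hours.

Half-hourly positions cannot reliably time trips under about 200 minutes. The gain over outlines alone has not been measured directly, so check both against your logs.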